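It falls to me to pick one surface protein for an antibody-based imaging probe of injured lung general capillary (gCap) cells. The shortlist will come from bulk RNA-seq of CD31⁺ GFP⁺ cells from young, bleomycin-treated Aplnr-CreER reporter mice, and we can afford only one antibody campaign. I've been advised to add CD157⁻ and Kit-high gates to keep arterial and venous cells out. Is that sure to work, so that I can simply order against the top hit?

No. Those gates are the first thing to try, but their purity and yield still need validating. Kit-high may also discard activated gCap cells, taking my best targets with them.

The reason for the advice is solid, though. In mouse lung, including after bleomycin, Aplnr-CreER labels a small arterial and venous minority that shares capillary markers. If my top hit comes from those cells, I'll pay for a probe that lights up the wrong vessels.

I'll pilot the gates on injured lungs, examining both the retained and the discarded cells, and use them if they reduce carryover without stripping out activated gCap cells. Otherwise I'll pay for single-cell sequencing of CD45-depleted lung, which does separate labeled gCap cells from labeled arterial and venous cells after injury. Any plain CD31⁺ GFP⁺ data will be reported as gCap-enriched Aplnr-lineage endothelium.

Then I'll locate the shortlisted transcripts in age- and treatment-matched reporter sections, recognizing veins and arteries by anatomy, Slc6a2 and αSMA. The antibody order goes to the highest-ranked target that is induced in injured capillaries and scarce in larger vessels.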